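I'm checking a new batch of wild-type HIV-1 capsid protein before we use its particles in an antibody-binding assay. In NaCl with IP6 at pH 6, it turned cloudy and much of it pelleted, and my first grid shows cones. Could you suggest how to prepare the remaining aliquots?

A hasty switch to glutamate could change your particle shapes needlessly. That remedy belongs to HIV-2 protein, which resists even 3 M NaCl plus IP6 but assembles within minutes in 1 M glutamate, giving cones and tubes at pH 7.0 and mostly spheres in acid. Reports conflict, so verify that if you ever use HIV-2.

Yours is HIV-1, so keep your buffer. Assemble as before, pellet at 16,000 × g for ten minutes, wash in the same complete buffer, and go on to the antibody assay.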